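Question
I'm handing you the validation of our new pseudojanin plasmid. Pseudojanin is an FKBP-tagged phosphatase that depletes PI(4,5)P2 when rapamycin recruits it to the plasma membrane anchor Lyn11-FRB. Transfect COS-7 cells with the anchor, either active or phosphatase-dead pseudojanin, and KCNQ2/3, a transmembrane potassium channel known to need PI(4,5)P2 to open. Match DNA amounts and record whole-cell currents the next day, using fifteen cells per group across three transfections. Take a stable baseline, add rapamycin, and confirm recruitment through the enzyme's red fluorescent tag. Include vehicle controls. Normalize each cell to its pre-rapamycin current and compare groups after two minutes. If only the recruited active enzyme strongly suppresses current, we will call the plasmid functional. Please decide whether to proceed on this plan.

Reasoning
What matters is whether anything besides a working phosphatase could produce your pass result, or whether a good plasmid could plausibly fail.

KCNQ2/3 currents can run down during whole-cell recording as the pipette dialyzes the cell. However, you require a stable baseline, the comparison takes only two minutes, and vehicle-treated cells experience the same dialysis. Rundown would not selectively suppress the active enzyme group after rapamycin.

Rapamycin itself, or crowding the membrane with recruited protein, might affect the channel. The phosphatase-dead group receives the same drug and undergoes the same recruitment, so either effect would appear there too.

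Unrecruited enzyme might lower PI(4,5)P2 somewhat overnight, and normalization could hide a smaller starting current. Yet the enzyme is largely cytosolic until recruited, and your question is only whether recruitment suppresses the current that is present. A somewhat reduced baseline would leave that conclusion intact, while an absent current would be obvious during recording.

Cotransfection could leave some cells without a component, but the recording reveals the channel, red fluorescence reveals the enzyme, and translocation reveals the anchor. I also considered whether depletion might dislodge the tools themselves. From what is known of these proteins, Lyn11 is held by lipid modifications and the channel spans the membrane, so both should remain in place while the channel closes.

Finally, pseudojanin is known to carry a Sac domain acting on PI4P as well as its 5-phosphatase. This assay would not verify each domain separately, but the function you have asked me to validate is PI(4,5)P2 depletion, which KCNQ2/3 reports well. Recruited phosphatases typically act within tens of seconds, so two minutes is sufficient, and fifteen cells across three transfections should comfortably resolve such a large effect.

None of these objections undermines the test, and I am confident in the design. I will proceed exactly as written and call the plasmid functional if only the recruited active enzyme strongly suppresses the current.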